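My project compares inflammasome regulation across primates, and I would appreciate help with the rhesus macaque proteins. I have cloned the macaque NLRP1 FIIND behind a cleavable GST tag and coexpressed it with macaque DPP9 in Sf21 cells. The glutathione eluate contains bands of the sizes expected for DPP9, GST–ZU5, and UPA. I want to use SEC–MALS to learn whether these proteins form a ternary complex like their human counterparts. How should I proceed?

The usual approach is to run that eluate over gel filtration and weigh the shared peak, but it could wrongly suggest that macaque proteins cannot form the complex. Your UPA band may simply come from FIIND denaturing in SDS. In solution, cleaved human FIIND stays tightly assembled and gives up too little UPA for ternary assembly. It still copurifies with DPP9 through a weak binary contact, which is lost during SEC–MALS, leaving DPP9 dimer. Plan for the same possibility here.

1. Supply free UPA from its own virus, as this matters more than anything else. Align the macaque and human proteins, find the equivalent of human residue 1213, and fuse SUMO immediately before it. Insect SUMO proteases will uncover the authentic N-terminus for insertion into DPP9.
2. Check your FIIND boundaries against human residues 1064–1376. Also inspect the position matching 1184, where valine keeps the human domain almost entirely monomeric.
3. Infect one culture with all three viruses and another with your original pair.
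4. Purify each on glutathione resin, remove GST, and run gel filtration, leaving void and oligomer fractions out of the pools.
5. Analyze both pools by SEC–MALS at 0.5–1 mg/ml. If you see a double peak, fit the front and back independently.
6. Calculate expected masses from your constructs. The human values are about 200 kDa for DPP9 dimer, 35 for FIIND, and 18 for UPA. Thus 190–200 kDa indicates DPP9 alone, 250–265 suggests one loaded protomer, and about 306 would mean two.

Even for human proteins, laboratories' results are mixed, and macaque may differ. Your paired cultures provide the check, since a heavier species that requires added UPA supports ternary assembly. Report the loading concentration with any stoichiometry, because the peaks overlap and occupancy can change with concentration.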